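Glance at a hinged protein's structure and you might conclude that its most mobile loops are the best places for a sensor's two fluorescent proteins. Yet attaching them to the barely moving ends can yield more working sensors. In the loops, their bulk probably disturbs folding or closure.

Now take a kinase, an enzyme that puts phosphate on proteins. With the purification tag GST attached, it can modify a substrate that it otherwise leaves alone, while treating its usual substrate normally. Nobody knows why. In both cases, something added for our convenience seems to change the behaviour we came to measure.

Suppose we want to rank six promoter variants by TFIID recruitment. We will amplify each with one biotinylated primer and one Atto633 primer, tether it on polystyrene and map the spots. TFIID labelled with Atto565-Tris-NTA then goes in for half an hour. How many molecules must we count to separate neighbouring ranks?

Our conveniences are the dyes. As with the kinase, we risk gaining an activity, though the mechanism needn't be shared: Atto633 reportedly attracts this protein label, putting false binding right on the DNA. Its frequency is unknown, but imagine that it independently affects a fifth of templates. Every gap between promoters shrinks by a fifth, and a sample planned around the true gaps is too small.

So sample size has to wait for template design. Bleaching won't assure us of anything, because the dye's remains stay attached. We put a unique NdeI site about six bases from the labelled primer's 5′ end. After mapping, we digest, wash, discard positions that still glow, and only then add protein. We run a pilot that way, alongside uncut controls, and calculate our numbers from the bound fractions on cut DNA.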